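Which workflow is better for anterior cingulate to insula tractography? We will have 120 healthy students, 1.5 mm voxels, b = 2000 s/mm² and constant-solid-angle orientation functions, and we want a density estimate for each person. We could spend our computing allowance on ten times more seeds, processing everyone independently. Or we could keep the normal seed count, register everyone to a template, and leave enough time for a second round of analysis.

Best answer: Think about what lies between your endpoints. You are following a lightweight pathway through territory occupied by heavyweight ones, and each tracking step is drawn from a distribution that the heavyweights dominate. Extra seeds sample that same skewed distribution more thoroughly. They may yield a few more arrivals, but the proportion diverted stays the same.

For the human cingulate, the diversion is into anterior–posterior bundles in deep frontal white matter. It commonly conceals the insular and ventrolateral prefrontal routes, so the first workflow risks giving you precise underestimates.

Take the second, because the group holds information that a single scan lacks. Run ordinary tracking first. If few streamlines go sideways and the orientations in their way point mostly front to back, outline that crossing on the template. Make sure registration matches directions as well as voxels, sample a few hundred directions, and compute F′(v,d) = F(v,d) / SD(v,d) in each native space. Here F is the amplitude at voxel v in direction d, and SD is its standard deviation across participants.

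Spend the second round tracking on F′ with nothing else altered. Check that probability has moved toward medial–lateral directions, and publish both sets of densities. The evidence is from a single cohort with your type of reconstruction, and multi-tissue deconvolution remains untested.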